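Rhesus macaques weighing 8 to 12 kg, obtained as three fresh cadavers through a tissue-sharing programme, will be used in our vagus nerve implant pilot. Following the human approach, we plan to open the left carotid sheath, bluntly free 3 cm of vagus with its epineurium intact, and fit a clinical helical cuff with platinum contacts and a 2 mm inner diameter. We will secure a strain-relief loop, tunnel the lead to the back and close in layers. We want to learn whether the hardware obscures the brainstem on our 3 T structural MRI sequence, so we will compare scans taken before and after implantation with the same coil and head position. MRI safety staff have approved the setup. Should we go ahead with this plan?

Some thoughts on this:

Platinum differs from tissue in magnetic susceptibility, so the contacts will distort the local field, and a macaque's short neck puts them closer to the brainstem than they would be in a person. The difference is only about 300 parts per million, however, and the disturbance falls with the cube of distance. Treating a contact generously as a sphere of 1 mm radius, we get a shift of about 0.03 parts per million at 2 cm, or roughly 3 Hz at 3 T. That is negligible for structural imaging. Any wider shading from the lead is part of what the pilot is meant to measure.

Opening the carotid sheath also admits air, which could mimic a hardware artefact. Air differs from tissue by only about 9 parts per million, though, so small pockets should affect their immediate surroundings in the neck. They would be unlikely to erase signal inside the skull.

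Freeing 3 cm of vagus and fitting a human-sized cuff could strip its blood supply, compress fibres or disturb heart rhythm in a living animal. None of these can affect a cadaver. A slightly loose or tight 2 mm helix still places the same metal in essentially the same position, with the strain-relief loop holding the lead steady.

Cooling and postmortem change will alter relaxation times between scans, so brainstem contrast may drift. That drift should be diffuse, whereas hardware produces signal loss or distortion centred on the implant and its lead. With the same coil and head position, and each animal serving as its own baseline, we should be able to tell them apart.

None of these concerns undermines the imaging question, and we can go ahead as planned. We are reasonably confident that three paired comparisons will show whether this hardware obscures the brainstem on this sequence.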